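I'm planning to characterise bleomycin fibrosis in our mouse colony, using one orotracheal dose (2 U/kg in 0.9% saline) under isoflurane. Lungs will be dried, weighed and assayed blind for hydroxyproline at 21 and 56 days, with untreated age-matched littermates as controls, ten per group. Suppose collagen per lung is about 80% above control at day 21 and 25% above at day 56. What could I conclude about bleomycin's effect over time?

Hydroxyproline per whole lung is a suitable measure here, because oedema and inflammatory cells add weight and would distort a per-milligram figure. So I am looking at a large collagen excess at three weeks and a smaller one at eight, and I want to know whether anything besides bleomycin and recovery could produce that.

The controls receive neither anaesthesia nor saline, so strictly I am comparing the whole procedure with no treatment. Could instillation account for the difference? A small volume of sterile saline is absorbed quickly and may cause mild inflammation for a few days. To change my reading, it would have to add a substantial fraction of the lung's entire collagen content and leave it there for weeks. That is implausible after one routine instillation, even for the 25% excess, whereas an 80% rise is well within what bleomycin can do. A saline group would tidy the attribution but is unlikely to alter it.

I also wonder whether the gap shrinks because the controls gain collagen as they grow. If treated lungs stayed unchanged, control collagen would have to rise by 1.80 divided by 1.25, or 44%, in five weeks. That is far more than I would expect in adult mice, and the absolute values will show it directly.

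Finally, different mice supply each time point, so losing the worst affected could mimic recovery. However, bleomycin deaths mostly occur before day 21 and would filter both cohorts similarly. It would take substantial later losses to explain this decline.

I would conclude that this dose produces marked fibrosis by day 21, which has substantially but apparently incompletely regressed by day 56, with roughly two-thirds of the relative collagen excess gone. Two time points cannot locate the peak or show whether the remainder will clear, and I would need histology to say that lung architecture has also recovered.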